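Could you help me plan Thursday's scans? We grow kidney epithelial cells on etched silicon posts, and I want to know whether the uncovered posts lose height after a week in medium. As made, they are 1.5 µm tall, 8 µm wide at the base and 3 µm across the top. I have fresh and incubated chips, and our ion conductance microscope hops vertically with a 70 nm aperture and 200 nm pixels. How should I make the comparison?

A hopping scan records a height only where the surface reduces the current to the setpoint. A feature can therefore go unseen when its walls are within a few degrees of the pipette's axis and its apex is no wider than the aperture and well below the pixel spacing.

Your posts have 3 µm tops, which span fifteen pixels and face the pipette squarely. Their walls lie arctan[(8 − 3)/(2 × 1.5)], or about 59°, from vertical. Both surfaces will stop the pipette, so use your normal vertical setup.

1. Check the height calibration and noise on a standard grid.
2. Set hops comfortably above the post height, say 2.5 µm, and increase them near cells.
3. Scan several fields on each chip with the same medium and setpoint.
4. Level each image on the bare floor, then measure to the centre of each top, away from any edge broadening.
5. Compare fresh and incubated heights, treating chips as the replicates.

You can read a decrease beyond the noise and chip-to-chip variation as real height loss.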